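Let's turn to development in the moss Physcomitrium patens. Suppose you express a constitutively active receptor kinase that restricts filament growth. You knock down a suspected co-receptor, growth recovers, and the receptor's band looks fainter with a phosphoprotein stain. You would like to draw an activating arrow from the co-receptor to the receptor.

Having less receptor would produce both observations. Although killing a receptor's kinase often increases its abundance, depleting its partner can decrease it. We know this from SOBIR1 and BAK1, so in moss you must check by measuring receptor protein.

If it has dropped, leave the native co-receptor in place and express a dominant-negative version, with wild type for comparison. At matched receptor levels, score growth and divide the receptor's phosphoprotein stain by its total protein stain. Restored growth with a smaller ratio supports your arrow, though the connection could be indirect.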